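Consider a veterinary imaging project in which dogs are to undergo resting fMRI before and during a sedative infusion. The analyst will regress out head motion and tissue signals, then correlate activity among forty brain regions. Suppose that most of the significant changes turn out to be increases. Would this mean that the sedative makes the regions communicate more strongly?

A drug's apparent effect on connectivity can depend on denoising. In healthy men starting ketamine during EEG/fMRI, conventional regression gives mainly increases, while removing noise identified by independent component analysis (ICA) gives mainly decreases. In dogs, this is a risk to check, and ICA is not necessarily more accurate.

Repeat the contrast with ICA noise regressors added, then with equally many phase-randomised versions instead, to control for regressor count. If increases dominate all three analyses, report increased connectivity. If the analyses conflict, report them jointly and call the direction dependent on denoising.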